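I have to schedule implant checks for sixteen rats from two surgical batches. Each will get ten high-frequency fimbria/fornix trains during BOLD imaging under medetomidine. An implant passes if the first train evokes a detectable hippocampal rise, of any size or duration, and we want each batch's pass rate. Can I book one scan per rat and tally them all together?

I would be pooling subjects that may react to one stimulus in different ways. That misleads when the hidden states give different values of the outcome, because their proportions then move the group result.

The states may well be present here. About half of rats give a prolonged first hippocampal response, probably from afterdischarges, and their late responses differ too. To compare amplitudes between treatments, I would classify sessions by that first response and compare late, stable trains within a class.

My outcome, however, is whether the first rise occurs at all. Brief and prolonged responses both pass, and later trains never enter the score, so no mixture of the two can change a pass rate. I'll book sixteen scans, mark each implant pass or fail, and tally each batch whole.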